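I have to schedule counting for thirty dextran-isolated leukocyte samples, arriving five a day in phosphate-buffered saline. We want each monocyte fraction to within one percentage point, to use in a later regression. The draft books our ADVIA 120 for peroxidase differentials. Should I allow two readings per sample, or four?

Before choosing, I notice that every repeat would rely on a marker surviving the same treatment. If treatment strips it from some objects, they are misjudged every time. In cultured axons, an actin stabiliser leaves gaps in spectrin staining, for unknown reasons, and finding those stretches takes an independent stain.

Dextran isolation makes neutrophils shed myeloperoxidase, so some land in the monocyte gate. Four readings would give me a tighter overestimate to feed into the regression.

I'll book the analyser for totals from its unaffected baso channel, and get the differential independently of peroxidase. A 400-cell cytospin gives only about ±2.3 points on a 6% fraction, which misses our target. The schedule therefore needs a daily flow cytometry slot, with lineage markers and around 10,000 leukocytes per sample.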